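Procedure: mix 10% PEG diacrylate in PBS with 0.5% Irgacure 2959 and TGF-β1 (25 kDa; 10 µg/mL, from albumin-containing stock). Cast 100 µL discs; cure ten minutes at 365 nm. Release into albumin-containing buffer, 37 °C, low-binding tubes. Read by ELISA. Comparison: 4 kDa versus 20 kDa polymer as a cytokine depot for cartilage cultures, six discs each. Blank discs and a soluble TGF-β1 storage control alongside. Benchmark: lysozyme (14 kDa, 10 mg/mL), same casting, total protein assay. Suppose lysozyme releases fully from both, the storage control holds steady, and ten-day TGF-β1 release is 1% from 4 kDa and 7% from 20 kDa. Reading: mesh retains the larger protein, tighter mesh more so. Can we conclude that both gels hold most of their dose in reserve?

The ELISA tells me how much recognisable TGF-β1 came out. Calling the other 93–99% a reserve assumes that it is still intact and able to leave.

Could it have been lost after release? Albumin, low-binding tubes and the steady storage control argue against that, and blank discs cover assay background. But the storage control never went through curing.

Could mesh alone hold it? Radius scales roughly with the cube root of mass, so TGF-β1 is only about 20% larger than lysozyme, somewhat more given its elongated shape. That might matter in the 4 kDa gel, but I expect the 20 kDa mesh to be around 10 nm, against a protein about 5 nm across. Free diffusion over a millimetre takes hours, so 7% in ten days needs a slowdown of thousands of times in a gel that releases all its lysozyme. I doubt sieving does that.

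What happens during the cure, then? Irgacure at 0.5% is about 22 mM, and acrylate groups are at 10–50 mM. TGF-β1 is at 0.4 µM, while lysozyme is at 700 µM. If just 1% of the initiator cleaves, I get roughly 400 µM of radicals over the cure, about a thousand per TGF-β1 molecule but fewer than one per lysozyme. Most will react with acrylate, yet a small side reaction could oxidise or tether most of the cytokine while barely denting the lysozyme. Carrier albumin may take some of the damage, but I can't assume that the amount carried over protects it. A total protein assay also counts damaged lysozyme, whereas the ELISA needs intact epitopes, so the benchmark cannot exclude this.

Does 1% versus 7% rescue the mesh reading? At equal weight, the 4 kDa mix has five times the acrylate, so more grafting could give the same ordering. Damage is unmeasured, but it fits these results as well as retention does.

I can't conclude that either gel holds a reserve. I would first repeat the release with TGF-β1 soaked into cured, washed discs, measuring uptake, alongside discs loaded before curing. Ready release after soaking would point to loss or trapping during the cure, and until then I would record the missing dose as unaccounted for.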